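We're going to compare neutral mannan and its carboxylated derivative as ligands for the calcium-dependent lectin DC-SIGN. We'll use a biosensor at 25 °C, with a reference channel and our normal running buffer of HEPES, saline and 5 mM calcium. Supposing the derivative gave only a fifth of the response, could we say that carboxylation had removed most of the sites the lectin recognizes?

Best answer: You would be ranking two different things at just one value of an adjustable setting. If their working ranges differ, the score reflects that choice as well as the things themselves. In comparisons of recorded and simulated neurons, for instance, analysing the most active moments makes the recordings' pattern look clearer, while random moments favour simple simulations, probably because high activity there is mostly noise.

Your equivalent choice may be calcium, which could depress the derivative's response and have you counting usable sites as destroyed. With human mannan-binding lectin, 5 mM understates binding to carboxylated mannan despite dwarfing the carboxylate concentration, and 30 mM upward recovers some of the shortfall. The mechanism is uncertain, so for DC-SIGN this is only a suspicion.

Before claiming anything, titrate both polymers at 5, 30 and 100 mM calcium, matching sample, blank and running buffers each time. A derivative that improves while neutral mannan holds steady would show that the buffer contributed. Report the series, and describe only the gap remaining at the plateau as binding that calcium cannot restore.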